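A blocker that disturbs two linked processes makes their combined effect look like the work of one. In neuronal dendrites, drugs against T-type calcium channels also shrink the local voltage spike. A smaller spike should open fewer channels of other types, so the fall in calcium probably overstates the T-type contribution.

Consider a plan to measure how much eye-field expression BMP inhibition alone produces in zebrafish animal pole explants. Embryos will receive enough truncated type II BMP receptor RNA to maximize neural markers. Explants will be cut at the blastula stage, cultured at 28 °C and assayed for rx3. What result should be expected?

Here too, a whole difference is assigned to one target, although a connected pathway may contribute. The receptor corresponds to the channel drug, and Activin/Nodal signaling to the other channels. In Xenopus caps, it can suppress that pathway while only partly blocking BMP, and dual blockade promotes retina. Any rise in rx3 might therefore overstate BMP's role. This remains a suspicion: laboratories differ, and sustained dual blockade can instead repress eye-field genes in adherent human embryonic stem cells.

Dilute the RNA in twofold steps and measure both phospho-Smad1/5/8 and phospho-Smad2. Accept only doses that spare phospho-Smad2, recognizing that none may qualify. Then establish the direction in fish by comparing control, receptor, the Activin/Nodal inhibitor SB431542, and both together.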